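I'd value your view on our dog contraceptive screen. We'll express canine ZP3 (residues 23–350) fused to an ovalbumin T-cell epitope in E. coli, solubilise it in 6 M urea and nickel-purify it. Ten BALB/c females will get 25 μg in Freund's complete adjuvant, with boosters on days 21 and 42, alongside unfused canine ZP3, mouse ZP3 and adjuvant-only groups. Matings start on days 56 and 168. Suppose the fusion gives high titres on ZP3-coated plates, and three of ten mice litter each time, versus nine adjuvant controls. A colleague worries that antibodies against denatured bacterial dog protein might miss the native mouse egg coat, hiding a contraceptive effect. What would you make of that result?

I'd start with what each readout responds to. The plate detects antibodies to whatever was coated, which could include unfolded ZP3, the His tag and residual E. coli proteins. High titres could therefore appear with no binding to eggs at all. Littering, however, reports on fertility directly.

Could the antibodies miss the native mouse coat? The immunogen is unglycosylated, denatured and from another species, so many probably will. But dog and mouse ZP3 share roughly two-thirds of their sequence, and antibodies to exposed linear stretches can be enough to impair fertilisation. If recognition were poor enough to hide the effect, I'd expect about nine of ten vaccinated mice to litter, like the controls. Three did. Your colleague's concern would matter for a negative result, but here it could at most mean that the mice understate the effect.

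Could something else suppress littering? Freund's adjuvant causes inflammation, but the controls received it and bred well. They lack the bacterial contaminants, yet carried-over endotoxin would have to keep most females infertile on day 168, eighteen weeks after the last booster, which I find unlikely. Ovarian inflammation or follicle loss following ZP3 immunisation is more plausible. That would still be vaccine-induced infertility, though it would affect safety and reversibility.

I'd read this as a real, partial contraceptive effect in mice, with littering reduced by roughly two-thirds and the reduction still present at day 168. It justifies taking the fusion forward, although efficacy in dogs needs its own test. The unfused group will indicate whether the ovalbumin epitope added anything, and staining native zonae with the sera, alongside ovarian histology, would help separate antibody blockade from ovarian damage.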